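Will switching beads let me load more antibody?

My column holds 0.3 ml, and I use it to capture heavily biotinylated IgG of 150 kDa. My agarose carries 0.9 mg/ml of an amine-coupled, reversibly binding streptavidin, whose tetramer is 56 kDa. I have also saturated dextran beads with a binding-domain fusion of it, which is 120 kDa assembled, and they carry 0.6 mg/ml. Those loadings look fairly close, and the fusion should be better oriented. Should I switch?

Best answer: Probably not. Compare molar ligand density multiplied by targets bound per ligand. Dividing by assembled mass gives 16 nmol/ml for your agarose and only 5 for the fusion, a gap that orientation is unlikely to close.

Capacity in mg/ml is density × usable sites × efficiency × target kDa ÷ 1,000. Assuming two sites, with efficiencies of 0.5 for agarose and 0.75 for the fusion, you get about 2.4 and 1.1 mg/ml respectively. These efficiencies are rough and may not suit IgG, so overload each resin and measure how much stays bound.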